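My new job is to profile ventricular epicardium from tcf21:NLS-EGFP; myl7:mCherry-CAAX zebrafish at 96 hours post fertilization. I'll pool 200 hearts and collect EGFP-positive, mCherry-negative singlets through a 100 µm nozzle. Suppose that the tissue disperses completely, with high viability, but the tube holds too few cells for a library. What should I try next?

Most people would blame the digestion, but complete dispersal and healthy cells would argue against that.

I'm more interested in the absolute requirement that each cell must meet to be counted. When one kind of real case can't meet it, that kind vanishes from the tally. Fisheries analysts who demand a position inside port miss the calls made while a boat's transmitter is silent.

My requirement is no red, and in these larvae some ventricular epicardial cells are weakly mCherry-positive, for unknown reasons. More hearts would fill the tube, but it would still be depleted of ventricular cells and probably weighted towards the outflow tract.

So I'll first image intact hearts of the same age, using single confocal sections sensitive enough for dim mCherry, and count double positives by region. If they're epicardial, I'll widen the gate to include them, setting it with nonfluorescent and single-colour hearts. Real doublets could slip in, so I'll check that sarcomeric transcripts are depleted relative to sorted cardiomyocytes.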